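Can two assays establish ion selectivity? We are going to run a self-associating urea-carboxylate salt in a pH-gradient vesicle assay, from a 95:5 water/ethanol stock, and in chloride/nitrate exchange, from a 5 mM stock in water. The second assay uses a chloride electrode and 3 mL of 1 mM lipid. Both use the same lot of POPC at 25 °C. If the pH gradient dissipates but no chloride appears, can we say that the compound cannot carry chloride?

Best answer: People will ask whether the membranes differ in composition, but your shared lipid lot answers that. Look instead at what happens before the compound reaches them. A self-assembling species is being prepared in two ways, and since its assemblies can vary with their surroundings, you cannot assume that both experiments receive it in an equally active form.

Your claim would hang on the negative, which comes from the plain-water stock. Some salts in this family show no significant chloride efflux when delivered that way, yet do transport chloride from DMSO. Meanwhile, the phenylalanine-based ones are about as potent from water/ethanol as from DMSO in the pH assay. A chloride transporter could thus produce exactly your pattern, and you would publish a selectivity that it doesn't have. Whether the assay, the ethanol or something else accounts for the contrast is unknown. Other groups' results are mixed too, so it needs testing with your compound.

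Run both assays from one 5 mM stock in neat DMSO. For the electrode, 60 µL added directly gives 10 mol%. Go higher by adding more of that stock, with a DMSO blank for each volume, and stop when the solvent itself causes leakage. Within each assay, compare water and water/ethanol at the same dose on the same vesicles. Any difference remaining after blank subtraction means that delivery matters. If chloride stays inside even from DMSO, report no detectable transport over that dose range, naming the stock solvents and concentration.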